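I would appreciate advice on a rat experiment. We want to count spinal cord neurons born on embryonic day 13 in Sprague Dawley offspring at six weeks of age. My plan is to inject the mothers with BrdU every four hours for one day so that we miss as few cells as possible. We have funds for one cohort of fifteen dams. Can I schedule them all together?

Check survival first. In ICR mice, EdU every four hours at embryonic days 10.5–11.5 lets over half the pups reach adulthood, yet frequent injections a day later, probably equally spaced, leave almost all stillborn or abandoned. For that later day, four 15 mg/kg EdU injections six hours apart yield adults.

Rats given BrdU may respond differently. Try six-hour spacing as a starting point, randomizing a few concurrent dams to your BrdU schedule or no injections. Compare pups weaned per pregnant dam, adjust as needed, and then schedule the rest.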